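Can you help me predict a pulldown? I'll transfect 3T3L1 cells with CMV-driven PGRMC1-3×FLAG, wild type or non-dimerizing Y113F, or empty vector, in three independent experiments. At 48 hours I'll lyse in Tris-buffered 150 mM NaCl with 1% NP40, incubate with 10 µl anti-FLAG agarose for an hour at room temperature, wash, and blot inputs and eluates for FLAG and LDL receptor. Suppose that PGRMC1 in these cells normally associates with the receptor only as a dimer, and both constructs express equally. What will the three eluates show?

The prediction depends on whether Y113F stays monomeric throughout the experiment and whether enough wild-type complex reaches the eluate. PGRMC1 dimerizes by stacking the hemes bound to two subunits, and Tyr113 coordinates the heme iron, so the mutation removes the basis of that interface.

One possible complication is that the mutant could be rescued, either by pairing with endogenous PGRMC1 or by being crowded together on the anti-FLAG beads. For this to erase the difference, a substantial share of it would have to form a receptor-binding dimer. A normal partner cannot supply the mutant's missing heme coordination, and holding two tags close together does not rebuild the stacked interface. Some indirect association through other membrane contacts is possible, but I would expect a faint band at most.

The other concern is yield. 3T3-L1 cells transfect modestly, some overexpressed bait may lack heme, and an hour at room temperature in NP40 could lose some complex. However, only a fraction of the bait needs to retain receptor for a blot to detect it, and these are fairly mild conditions for recovering membrane protein complexes. Endogenous PGRMC1 can also partner the tagged wild type. These factors are likelier to weaken the positive band than to change the pattern.

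I expect the wild-type eluate to contain both FLAG-PGRMC1 and LDL receptor, the Y113F eluate to contain a comparable FLAG band with little or no receptor, and the empty-vector eluate to contain neither beyond background. All three inputs should show receptor, with FLAG only in the two construct lanes. Both baits should run mainly as monomers, at roughly 25–30 kDa, because SDS separates the dimer. Compare receptor recovered per unit of eluted FLAG, using the empty vector as your background.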